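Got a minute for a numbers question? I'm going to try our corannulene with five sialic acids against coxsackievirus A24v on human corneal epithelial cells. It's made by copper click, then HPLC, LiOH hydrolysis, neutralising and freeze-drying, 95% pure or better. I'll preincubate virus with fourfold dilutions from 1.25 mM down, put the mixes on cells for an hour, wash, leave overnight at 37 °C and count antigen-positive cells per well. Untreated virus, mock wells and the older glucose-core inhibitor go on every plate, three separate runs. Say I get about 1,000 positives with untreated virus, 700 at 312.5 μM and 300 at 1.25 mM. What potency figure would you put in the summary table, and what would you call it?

Your two points are 70% and 30% of control, so on a log concentration scale the halfway point is their geometric mean, 625 μM. The question is whether treated wells differ from the virus-only wells in anything besides blocked attachment.

Cell damage would lower a count of positives per well, and neither mock wells nor the glucose-core inhibitor would reveal toxicity peculiar to corannulene. However, it would have to remove or disable about 70% of the cells to explain the top dose. Your compound is a heavily charged sugar conjugate, present for only an hour and then washed off, so that seems unlikely, and losses on that scale should be obvious in the images. Total nuclei counts and a compound-only well at 1.25 mM would document this cheaply.

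Carry-over from synthesis also would not cancel against untreated virus. HPLC should remove most copper, but salt formed on neutralising after LiOH comes later and would escape a UV purity measurement. Even ten equivalents would add only about 12 mM lithium salt at the top dose, which is unlikely to do much in a one-hour exposure. Salt and water could make your weighed concentration roughly 10–20% too high, which calls for rounding the figure but would not change its interpretation.

I would enter "IC50 ≈ 0.6 mM" and call it the half-maximal inhibitory concentration for CVA24v infection of human corneal epithelial cells, measured by antigen-positive cell count after virus preincubation. Note that it is interpolated between 312.5 μM and 1.25 mM, with 70% inhibition at the highest dose, and give the spread across your three runs. State that it is per molecule, equivalent to about 3 mM sialic acid units, and list the glucose-core value from the same plates beside it. It is weak, assay-specific inhibition and should not be labelled a binding constant.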